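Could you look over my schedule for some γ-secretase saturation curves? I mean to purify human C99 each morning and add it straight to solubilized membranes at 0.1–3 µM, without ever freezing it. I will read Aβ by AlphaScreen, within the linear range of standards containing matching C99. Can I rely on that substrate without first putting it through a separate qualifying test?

Yes. Immediate use is the default for these curves, and your standards already allow for uncleaved C99. The preliminary test of low-substrate replicates and proportional dilution is meant for frozen stocks. In at least one such assay, those are described as erratic at low substrate despite good activity at saturation, especially beyond a week at −80°C, whereas fresh C99 gives little scatter and a hyperbolic curve.

If your readings do scatter, examine the age of your Aβ solutions and the enzyme's activity. Keep your schedule and go straight to the full curve.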